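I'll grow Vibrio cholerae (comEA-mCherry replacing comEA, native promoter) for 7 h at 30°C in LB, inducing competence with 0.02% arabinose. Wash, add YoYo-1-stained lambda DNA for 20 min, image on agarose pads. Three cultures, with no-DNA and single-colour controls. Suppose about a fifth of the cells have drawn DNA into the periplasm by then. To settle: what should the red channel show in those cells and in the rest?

Cells that have taken up DNA should show red fluorescence gathered into a bright focus, occasionally more than one, overlapping the YoYo-1 signal, with the rest of the outline becoming dimmer. The other four fifths or so should mostly show a smooth red rim, as should the no-DNA control.

ComEA is a soluble DNA-binding protein exported to the periplasm, where mCherry folds and fluoresces well. Without DNA, it diffuses throughout that thin compartment and outlines the cell. A lambda molecule is 48.5 kb long and offers room for very many ComEA molecules, so its entry draws the protein out of the free pool and concentrates it at the uptake site. This binding also helps to keep the DNA from sliding back out. DNA merely stuck to the outside of a cell can give a green spot, but cannot recruit ComEA across the outer membrane.

Could the mCherry tag itself produce the foci? It is monomeric, and the fusion is expressed from the native locus and promoter, which makes substantial aggregation unlikely. Spontaneous clumps would also appear in the no-DNA cells, which contain the same fusion after the same induction. To escape that control, the tag would have to cause clustering only when DNA arrives, yet ordinary binding to one long, confined DNA molecule already accounts for that. Moreover, the fusion is the only ComEA present, and uptake depends strongly on ComEA, so periplasmic DNA in a fifth of the cells indicates that it is working. The tag gives no reason to change the prediction.

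Use the single-colour controls to set exposures and confirm channel separation, then score rims and overlapping foci in each of the three cultures. A DNA-dependent shift from rim to focus can be read as ComEA collecting on the incoming DNA.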